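A polymer chemist might reasonably suppose that whatever remains in cellulose after exhaustive washing is bonded to it. However, crosslinked particles formed alongside dissolved cellulose become enclosed when it is precipitated. They cannot be washed out, and infrared analysis reports them together with the grafted chains.

A physiologist may likewise add up the brain's electrical rhythms at multiples of a slow stimulus frequency and call the sum sensation. If participants are rating the stimulus, that activity contributes too. The mechanisms are unrelated, but each measurement includes more than its name admits.

**Worked case**

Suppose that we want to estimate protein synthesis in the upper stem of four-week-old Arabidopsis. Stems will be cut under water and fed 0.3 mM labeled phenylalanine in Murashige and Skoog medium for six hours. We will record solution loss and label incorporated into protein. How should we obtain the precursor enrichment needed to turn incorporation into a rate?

The convenient starting figure, absorbed label, also covers more than we want. Like the precipitate or the summed rhythms, it contains a small target among larger contributions, here including lignin and pools in other tissues. Assigning untraced label to upper-stem phenylalanine inflates enrichment. Since incorporation is divided by enrichment, protein synthesis would look too slow.

The size of the problem is particular to these stems. Beyond the bottom 2 cm, free label is about 20–30 times scarcer, while endogenous pools show no such decline. The base probably draws it into lignin, apparently faster when fed. A physiologist can omit the rating, but we cannot omit the feed, and unfed stems are a poor guide to its consumption.

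Measure the precursor where the protein is made. Harvest rinsed 2 cm segments at several times and quantify both forms of free phenylalanine, with standards spanning roughly 0.2–100 nmol/g. Calculate labeled/(labeled + unlabeled), and pair each segment's incorporation with its own enrichment time course.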